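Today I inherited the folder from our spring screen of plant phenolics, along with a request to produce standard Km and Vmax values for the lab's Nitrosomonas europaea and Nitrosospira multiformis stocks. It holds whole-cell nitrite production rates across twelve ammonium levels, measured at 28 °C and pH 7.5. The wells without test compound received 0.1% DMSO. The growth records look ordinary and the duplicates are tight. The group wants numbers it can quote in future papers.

I should measure fresh curves without solvent and make those our standards. Even 0.1% DMSO can pull apparent Km and Vmax down together by something like a tenth to a third, and N. multiformis seems the more vulnerable of our two species. The growth records cannot reassure me, because growth can be untouched. Tight duplicates cannot either, since both wells would share the bias.

Could I just scale up the old numbers? The evidence is limited and inconsistent between labs, so no factor is defensible. I need to see what happens in our hands.

First, I'll mark the spring estimates as specific to DMSO and probably low. I'll also set the tolerance now: we can accept a shift of 10% either way.

Next, I'll grow four independent cultures of each species, wash them, and divide each between plain medium and 0.1% DMSO. If there are enough cells, I'll add 0.05% and 0.2% to see the dose dependence. All portions will run together at 28 °C and pH 7.5. The ammonium series must reach saturation, because rates at the low end barely move when both parameters fall.

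Then I'll fit v = Vmax × S/(Km + S) to every curve individually. Within each culture I'll divide the DMSO estimate by the plain estimate, once for Km and once for Vmax. Looking only at Vmax/Km could conceal the whole effect.

For each set of four ratios, I'll take natural logs, compute mean ± 3.18 × SD/2, and exponentiate. A species' spring data become usable only if both 95% intervals sit entirely between 0.90 and 1.10. A wide interval that happens to include 1 settles nothing.

Finally, I'll give the group solvent-free means with confidence intervals across cultures, and show the solvent effect separately. I'll quote Km as total ammonium and note that the free ammonia fraction, 1/(1 + 10^(9.15 − 7.5)), is about 0.022.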